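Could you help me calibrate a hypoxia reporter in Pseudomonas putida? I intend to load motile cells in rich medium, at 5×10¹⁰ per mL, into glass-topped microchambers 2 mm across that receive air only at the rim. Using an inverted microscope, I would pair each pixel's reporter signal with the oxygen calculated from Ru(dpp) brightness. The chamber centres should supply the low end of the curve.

In dense, confined E. coli, this dye dims where anoxic cells stop and accumulate, falsely indicating oxygen. My own view is that settled cells scatter the light. Your species may behave similarly, pairing the most starved cells with spuriously high oxygen. Trace any motionless patch in bright-field in each frame and list it separately as inferred anoxic. Admit its pixels only if sealed, oxygen-free chambers of dye read zero both without cells and with P. putida settled at that patch's density. For now, build your curve from the swimming zone.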